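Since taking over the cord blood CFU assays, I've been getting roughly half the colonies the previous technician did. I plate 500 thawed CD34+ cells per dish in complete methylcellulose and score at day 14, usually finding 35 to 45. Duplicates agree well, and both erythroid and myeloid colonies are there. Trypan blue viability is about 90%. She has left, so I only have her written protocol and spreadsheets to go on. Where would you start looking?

I'd start with how the 500 cells are counted. Tight duplicates and both lineages suggest the cultures work, but 7 to 9% is lowish for cord blood CD34+ cells. Check her spreadsheet formulas for whether 500 meant viable CD34+ cells or total cells, since 50% purity would explain the whole gap. Trypan blue also misses early apoptosis, so run a thawed sample with CD34, 7-AAD and counting beads. Check the dilution too: usually 0.3 ml of cells goes into 3 ml of medium, with 1.1 ml per dish, dispensed by syringe and blunt needle.

Scoring comes next. She may have used a lower size threshold or counted multicentric BFU-E as several colonies. Compare your lineage breakdown with hers, as a deficit in one category suggests scoring or cytokines, while an even drop suggests cell input. Have someone experienced score your dishes blind.

After that, look at thawing and materials. Thaw quickly, dilute dropwise and plate promptly. Confirm that the methylcellulose is the same formulation, in date and not repeatedly thawed, and keep a water dish alongside.

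The most useful single test is a vial from a donor she assayed, plated by both trypan and flow counts, in old and new medium lots if available. If you match her numbers with your usual method, the gap is probably donor variation.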